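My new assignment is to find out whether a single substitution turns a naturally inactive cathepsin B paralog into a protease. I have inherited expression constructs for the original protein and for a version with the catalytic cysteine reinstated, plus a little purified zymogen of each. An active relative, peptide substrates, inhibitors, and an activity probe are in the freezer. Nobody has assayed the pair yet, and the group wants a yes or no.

Above all, I must compare the mutant with its identically prepared parent immediately after a brief activation. A revived paralog may digest itself quickly, and its remaining substitutions may spoil inhibitor or probe binding. If I activate at leisure and demand that 10 µM E-64 abolish the signal, I could wrongly answer no.

First I will align the sequence with active relatives. Losing Glu245 could prevent Z-Arg-Arg-AMC cleavage, and changes at His110, His111, or Asp224 could weaken CA-074 binding. My additional controls will be substrate blanks, unprocessed zymogen, a pepsin-only mock, and the active relative.

With the reader ready, I will activate on immobilized pepsin at pH 4 and room temperature. The peak could come within minutes, so I will crowd my time points early. Each aliquot gets 10 µM pepstatin A, a spin to remove beads, and no waiting.

I will start with 200 µL wells holding about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC, and 2 mM DTT in citrate-phosphate buffer. I will read for thirty minutes at room temperature, take initial slopes, and scan pH in case the optimum has shifted.

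Next I will titrate E-64 and CA-074 from 0.01 to 100 µM. Inhibitor and vehicle samples both get fifteen minutes of preincubation, so decay cannot pass for inhibition. Residual activity is (inhibited slope − blank)/(vehicle slope − blank).

My answer is yes if cleavage is reproducible, grows with processing and concentration, and is absent from parent and mock. I will confirm with protein digestion in pepstatin, check by gel that the parent was processed and survived, and repeat with a fresh preparation. A similarly active parent would point to contamination.

Poor inhibition or a blank DCG-04 blot will not reverse a yes. The precedent for those oddities is slim, though, and my own titration may show a fully sensitive enzyme.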